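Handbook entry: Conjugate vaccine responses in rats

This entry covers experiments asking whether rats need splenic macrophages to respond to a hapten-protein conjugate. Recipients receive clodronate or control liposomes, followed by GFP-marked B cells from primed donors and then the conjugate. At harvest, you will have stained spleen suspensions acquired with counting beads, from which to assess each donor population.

The customary readout is responding cells per spleen, but this mixes any priming defect with general B cell loss. In mice, that loss can be severe nearly two weeks after clodronate. Support is limited and varies between laboratories, so verify it in rats.

1. Report total lymphocytes and B cells first, because their decline determines the analysis. Include plasmablasts, which may stain weakly for B cell markers.
2. If the pool shrank, make 100 × subset events ÷ the same spleen's B cell events your primary readout. This removes the shared loss. Substitute host B cells when donors are numerous enough to move the denominator.
3. Examine unimmunized rats from both treatments, because transferred cells might escape the loss. Equal donor frequencies justify step 2, whereas equal donor numbers favour counts. Otherwise, divide counts by the corresponding unimmunized donor mean.
4. Express subsets as percentages of donor cells, since selective defects should alter that mixture.
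5. Analyse logged normalized values with experiment as a block, so that differences between runs do not obscure treatment effects.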